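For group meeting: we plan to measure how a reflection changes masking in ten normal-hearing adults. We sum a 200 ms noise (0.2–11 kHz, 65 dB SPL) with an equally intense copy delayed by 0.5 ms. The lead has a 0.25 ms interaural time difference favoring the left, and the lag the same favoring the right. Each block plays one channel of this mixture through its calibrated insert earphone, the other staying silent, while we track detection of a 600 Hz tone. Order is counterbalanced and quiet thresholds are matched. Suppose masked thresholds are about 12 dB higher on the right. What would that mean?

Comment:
With only one earphone playing, our listeners have no interaural timing to use, so binaural unmasking or a preference for the leading side cannot explain much. We need to work out what each ear receives. If the lead reaches the left channel at time zero, it reaches the right at 0.25 ms. The lag arrives on the right at 0.5 ms and on the left at 0.75 ms. The copies are therefore separated by 0.75 ms on the left and only 0.25 ms on the right.

Adding noise to its delayed copy cancels frequencies whose half-period equals the delay. Our first notch falls near 667 Hz on the left and at 2 kHz on the right. At 600 Hz, the left masker is about 10 dB below a single copy and the right about 5 dB above it. An auditory filter roughly 90 Hz wide partly fills the notch, trimming that 15 dB gap toward the supposed 12.

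Does the cancellation last through the burst? It fails for just 0.75 ms at either end, contributing little energy over 200 ms. Adaptation could slightly alter the effective contrast, but both ears receive nearly the same overall level, generally too low for a strong middle-ear reflex. Counterbalancing spreads practice and fatigue across sides.

We might also wonder whether the ears themselves differ, or whether the notch is so deep that audibility sets the threshold. Calibration and matched quiet thresholds argue against unequal sensitivity, and normal ear advantages are far smaller than this. The noise within the left auditory filter should still be around 30 to 35 dB SPL, comfortably audible, so both measurements remain masked thresholds.

We would read the 12 dB, with high confidence, as ordinary monaural masking by two differently comb-filtered noises. The tone sits near a spectral trough on the left and in reinforced noise on the right, and the result implies neither echo suppression nor an asymmetry in our listeners.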